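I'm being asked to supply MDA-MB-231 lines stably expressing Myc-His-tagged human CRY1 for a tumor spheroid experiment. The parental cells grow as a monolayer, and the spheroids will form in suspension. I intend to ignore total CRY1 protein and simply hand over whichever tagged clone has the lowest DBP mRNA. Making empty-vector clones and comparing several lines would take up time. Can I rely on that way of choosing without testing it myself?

No. Choosing by targets is workable, but my lowest DBP reading could come from a clone whose clock output was already low before transfection. I would then build the spheroid experiment on a clonal quirk.

I am right not to demand extra protein. A CRY1 line in this host can fall below its parent in total protein despite over tenfold more CRY1 mRNA and repressed targets. That is known from just one clonal line, so my own comparison has to decide.

I'll grow several independent tagged clones and several empty-vector clones, all as monolayers. Suspension can itself lower CRY1, so I mustn't compare spheroids with attached controls. I'll blot equal protein for CRY1, normalize to actin, and quantify the slower tagged band, the endogenous band and their sum. Then I'll measure DBP mRNA in repeat cultures.

If DBP falls only with extra protein, abundance can guide me. If the controls vary as much as the tagged clones, I'll try pools or inducible expression. If DBP falls reproducibly without extra protein, I'll hand over the most consistent repressors with their controls.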